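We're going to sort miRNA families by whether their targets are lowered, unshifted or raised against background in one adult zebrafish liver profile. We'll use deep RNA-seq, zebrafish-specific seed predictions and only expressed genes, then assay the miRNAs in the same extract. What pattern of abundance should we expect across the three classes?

Predictions borrowed from mammals would be the obvious worry, but yours are made for the fish. Consider instead that your classes order a repressor by the output of different gene sets. Such a scale can flatten at one end, probably because a repressor that is already ineffective has no more repression to give up.

Your unshifted class may already be at that end. If you expect three descending steps, you will predict too little miRNA in the raised class and might blame a sound assay.

In mouse and human profiles, lowered targets generally point to abundant miRNAs, while miRNAs with raised targets are not detectably scarcer than those with unshifted ones. Raised sets tend to have long, GC-poor 3′UTRs and may reflect the genes themselves. I would therefore expect one higher class and two similar ones, though in zebrafish that is only a suspicion. To settle it, compare measured abundance for lowered against unshifted, and separately for raised against unshifted, and tabulate 3′UTR length and GC content for each class.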